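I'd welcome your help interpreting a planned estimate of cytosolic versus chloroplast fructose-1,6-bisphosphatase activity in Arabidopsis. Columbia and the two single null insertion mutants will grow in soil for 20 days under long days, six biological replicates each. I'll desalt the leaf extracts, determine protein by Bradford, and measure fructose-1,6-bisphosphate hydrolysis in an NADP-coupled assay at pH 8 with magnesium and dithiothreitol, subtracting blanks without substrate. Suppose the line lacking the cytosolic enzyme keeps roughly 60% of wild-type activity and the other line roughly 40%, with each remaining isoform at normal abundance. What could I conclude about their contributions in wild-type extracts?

Let's start with what this assay relies on. It works most simply with purified enzyme, where the catalyst is active, inhibitors are absent and only one reaction supplies fructose-6-phosphate. We need to ask whether our leaf extracts come close enough.

First we have the activation state. The chloroplast enzyme is switched on by reduction and can oxidise during extraction, while the cytosolic enzyme is inhibited by AMP and fructose-2,6-bisphosphate. Either effect could hide much of one isoform. However, dithiothreitol, magnesium and pH 8 favour the active chloroplast enzyme, and desalting removes the cytosolic inhibitors. Both mutants retain substantial activity, so neither isoform is silent. Different substrate or magnesium concentrations could shift the ratio, which simply ties our estimate to this assay.

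Next we ask whether other enzymes contribute. Desalting and the blanks deal with endogenous sugar phosphates, but a blank cannot correct for another enzyme using our added substrate. The pyrophosphate-dependent phosphofructokinase could do so in reverse, although it needs phosphate, which we have largely removed. We can also check the arithmetic. Any shared background appears in both mutants, so a background of 20% would make their activities sum to 120% of wild type. We get roughly 100%, leaving little room for it.

Finally, the mutants must fairly represent each isoform in wild type. Compensation, or altered protein composition in a stunted chloroplast mutant, could distort activity per milligram. Normal abundance of the remaining isoform, together with that additive result, makes a large distortion unlikely.

We can therefore conclude that the chloroplast enzyme supplies roughly 60% and the cytosolic enzyme roughly 40% of the activity in wild-type extracts under these conditions. Each figure is supported both by what one mutant loses and by what the other keeps. These are shares of extractable activity, which need not equal shares of flux in the living leaf.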